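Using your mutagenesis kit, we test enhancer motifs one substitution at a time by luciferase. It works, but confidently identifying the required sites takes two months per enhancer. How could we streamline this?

The biggest saving is to knock out whole motifs and test them all in one parallel round. Change three or four core bases per motif while preserving spacing, and check that you haven't created a new site. Single substitutions often leave partial activity, which takes many repeats to call confidently.

Set up all the mutagenesis reactions together, or order synthetic fragments when you need several sites changed in one construct. Assay in 96-well plates with a co-transfected normalising luciferase, using triplicate wells on three separate days and wild-type and promoter-only controls on every plate. Prepare the plasmids side by side, with two independent preps each, since DNA quality can mimic a modest effect. Then confirm only the hits with a second, different mutation and a deletion of the surrounding region. This should take about three to four weeks, and several enhancers can run together.

If that deletion stays active, the substitutions may cause local disruption that disables the rest, or you may have deleted both an activator and a repressor. Only then, test for rescue by inverting the region or mutating neighbouring sites, respectively, each with and without the substitution.

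Include a combined mutant for any repeated motif in the first round, because redundant sites look dispensable individually. If you have no strong candidates, scan with consecutive 10 to 20 bp substitution blocks instead.

For many enhancers or single-base resolution, consider a massively parallel reporter assay, which reads thousands of barcoded variants by sequencing. It takes a few months to establish and needs cells that transfect well, so it pays off once you have hundreds of variants to test.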